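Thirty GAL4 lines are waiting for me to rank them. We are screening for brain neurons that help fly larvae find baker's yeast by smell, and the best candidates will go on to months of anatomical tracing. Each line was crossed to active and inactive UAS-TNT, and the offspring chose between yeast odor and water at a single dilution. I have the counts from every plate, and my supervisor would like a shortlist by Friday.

A quick list of lines with lower attraction under active TNT could send us tracing neurons that have nothing to do with yeast. Every active cross shares one strain, and that strain can apparently reduce attraction without GAL4, even when backcrossed and tested at a dose that saturates wild type. One shared deficit could thus look like many separate hits. Support for this comes from a single odorant and assay, so yeast needs its own pilot.

Friday's list will have to be provisional. I will cross each TNT stock to the background strain, then try several yeast dilutions on those larvae and the driven inactive controls. I will lock in the lowest concentration that draws them all well and about equally.

Candidates then get retested alongside their three controls, with each plate scored as (yeast − water)/(yeast + water). A hit must fall below both its inactive partner and driverless active TNT, allowing for multiple comparisons. I will rank hits by their active-minus-inactive difference after subtracting the driverless difference, and the ranking will apply to that dilution only.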